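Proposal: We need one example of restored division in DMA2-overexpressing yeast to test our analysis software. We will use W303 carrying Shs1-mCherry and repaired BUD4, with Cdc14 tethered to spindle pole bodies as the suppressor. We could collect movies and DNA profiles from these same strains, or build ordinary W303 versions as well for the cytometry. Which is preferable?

Review: A background modified for imaging is being asked to serve a second assay, and such modifications can bring effects that get blamed on the experiment. Repairing BUD4 does this when the suppressor is TEM1-Q79L. Septins clear and cells proliferate, but cytometry shows rescued division only with the native truncation.

For the repair to spoil this proposal, it would have to prevent rescue by the chosen suppressor. Tethered Cdc14, however, is known to restore division in cells with full-length BUD4. Since one working example is all that is required, a second background would add labor without changing the outcome.

Take the first option. Film and profile the repaired strains alongside their usual unsuppressed controls, inducing 30 minutes before G1 release and sampling into the second cycle to capture the returning 1C peak.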